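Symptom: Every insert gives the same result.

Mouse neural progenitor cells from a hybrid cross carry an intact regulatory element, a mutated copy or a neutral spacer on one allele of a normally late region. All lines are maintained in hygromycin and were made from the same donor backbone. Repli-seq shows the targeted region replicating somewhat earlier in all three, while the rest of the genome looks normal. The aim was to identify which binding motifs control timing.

Likely cause: The shared resistance cassette may be moving the domain. Mouse PGK is often assumed to be inert, yet it can advance late chromatin, as can CAG. Comparing more motif mutants will not help if this background masks their differences.

Diagnosis: Identify the marker's promoter and its species by sequencing. Make a line with the cassette alone. Using replicate log2(early/late) values in 50-kb bins, subtract the homolog from the targeted allele, and then subtract the parental allelic difference. A reproducibly positive value implicates the cassette. Examine allele-specific nascent RNA for readthrough.

Remedy: Rebuild with human PGK driving a short transcript that ends at a polyA signal, or excise the marker. Do not let human PGK fire into a long gene, where it can also advance timing. If an element increases transcription, retest it without the marker.

Limits: The preference for human PGK comes from embryonic stem cells and may not hold in progenitors. Accept the new backbone only once its cassette-only line matches the parent.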